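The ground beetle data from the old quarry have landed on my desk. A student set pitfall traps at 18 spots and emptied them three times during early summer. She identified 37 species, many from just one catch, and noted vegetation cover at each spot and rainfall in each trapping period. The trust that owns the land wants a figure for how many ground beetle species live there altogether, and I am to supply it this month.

Reporting 37 would surely undercount. I can append empty detection histories to a multispecies occupancy model in JAGS and let N be the sum of the species' inclusion indicators. The temptation will be to trust N once R-hat looks good.

That would be poor reasoning. Under the Beta(0.001, 1) inclusion prior I intend to use, the really bad R-hat values, upwards of 1.5 and as far as infinity, belong to surveys that caught practically everything, whose indicators mix very slowly. Thin data like mine tend to converge and still deliver a wide, often inflated answer.

My first task is therefore to gauge how much we missed. A species escapes with probability [1 − ψ(1 − (1 − p)^3)]^18, where ψ is occupancy and p is detection per period. I'll average that over a pilot fit's community distributions.

I suspect it will be over the rough 15–20% threshold. In that case I'll tell the trust that more species may well be present, but that the estimate is no dependable count. Should it come out near zero, I'll expect sticky chains that more iterations may not free. Then I would look at hyperparameter diagnostics apart from N, compare N traces begun from contrasting indicator values, and mention any that stay stuck, especially at 37.

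To limit extravagant intervals, the logit-scale community means get normal priors with a standard deviation around 2.25, alongside that beta prior. The ceiling M needs checking too. With m as the smallest sampled N, I'll increase M until less than 1% of draws exceed m + 0.9(M − m), unless a sound county checklist supplies a cap.

After that come refits with different priors and with vegetation and rainfall in or out, since dropping a real predictor can give a narrow underestimate. I'll plot fitted detectability as well. Assuming too many elusive beetles raises N, assuming too few lowers it, and species that almost never enter pitfalls are beyond any check.

I'll also ask whether habitat effects would satisfy the trust, since a fixed-list model would provide those sooner.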